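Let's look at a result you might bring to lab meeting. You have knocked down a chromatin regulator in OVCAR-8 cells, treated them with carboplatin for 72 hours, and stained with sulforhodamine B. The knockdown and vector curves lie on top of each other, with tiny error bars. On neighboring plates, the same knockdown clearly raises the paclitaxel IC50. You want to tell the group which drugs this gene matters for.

For carboplatin, you don't know yet. Cells it has damaged probably linger for days, staining just like survivors, so even tenfold resistance can go unseen. Those error bars show precision, and paclitaxel validates the timing only for paclitaxel. Evidence for this masking is narrow, so check your own cells. Run 72-hour and 120-hour exposures side by side, three independent times, seeding lightly enough that untreated wells keep growing. At each time, normalize each line to its untreated wells and divide the knockdown IC50 by the vector IC50. Until then, say only, "No difference detected at 72 hours."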